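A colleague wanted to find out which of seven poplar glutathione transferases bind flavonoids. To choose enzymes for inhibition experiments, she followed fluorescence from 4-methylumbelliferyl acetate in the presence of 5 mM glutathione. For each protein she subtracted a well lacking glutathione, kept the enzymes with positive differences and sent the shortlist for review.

The subtraction may have removed the most useful activity. Fungal class A transferases can cleave this ester without glutathione, and adding it stimulates some but suppresses others. A suppressed enzyme would fail her test despite being a good candidate for binding work. Whether poplar enzymes behave this way needs checking, since other classes may require glutathione.

She should repeat the screen with 2 µM protein and 200 µM ester in 30 mM Tris-HCl, pH 8.0, at both zero and 5 mM glutathione. Each condition needs its own enzyme-free blank, because glutathione also cleaves the ester. After reading for an hour (excitation 355 nm, emission 460 nm), she should keep every protein whose initial slope clearly beats the matching blank in either condition.

Slow cleavage is credible if a mock purification lacks it and product exceeds the enzyme concentration. Where it holds up, she can vary ester and flavonoid without glutathione and use inhibition to report binding. Flavonoids can quench fluorescence, so she should also test them against product standards.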